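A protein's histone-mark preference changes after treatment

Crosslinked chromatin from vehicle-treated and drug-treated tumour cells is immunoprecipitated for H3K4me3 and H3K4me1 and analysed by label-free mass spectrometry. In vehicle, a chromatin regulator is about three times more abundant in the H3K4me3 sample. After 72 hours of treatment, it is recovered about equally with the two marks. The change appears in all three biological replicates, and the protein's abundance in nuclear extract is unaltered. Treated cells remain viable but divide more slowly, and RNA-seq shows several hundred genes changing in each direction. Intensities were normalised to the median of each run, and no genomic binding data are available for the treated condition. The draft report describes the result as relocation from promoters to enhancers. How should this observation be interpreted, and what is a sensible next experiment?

The result shows a reproducible shift in relative association with the two marks, but does not establish relocation. Promoter loss alone could equalise the ratio, as could redistribution of the marks themselves. Median normalisation and slower cycling may also contribute. The report should say "reduced preference for H3K4me3 over H3K4me1 chromatin".

1. Renormalise to recovered core histones and examine each IP separately. If other promoter proteins shift similarly, suspect a global chromatin or IP change.
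2. Perform spike-in ChIP-seq or CUT&RUN for the regulator and both marks, in triplicate, with vehicle and drug. Relocation predicts both promoter loss and enhancer gain, whereas unchanged binding with altered marks implicates the chromatin.
3. Include an early time point, around 6 hours, and cell-cycle profiles to help separate direct from secondary effects.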